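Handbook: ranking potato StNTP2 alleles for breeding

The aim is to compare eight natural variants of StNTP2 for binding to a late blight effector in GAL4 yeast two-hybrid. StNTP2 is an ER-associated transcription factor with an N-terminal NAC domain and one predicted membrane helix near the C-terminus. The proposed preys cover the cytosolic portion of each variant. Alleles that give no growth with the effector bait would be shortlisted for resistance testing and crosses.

A quick screen of these fragments could shortlist alleles that still bind the effector. The related lettuce factor LsNAC069 binds selectively in yeast when intact, but without its anchor region it loses partners, including ones confirmed in plant cells. StNTP2 could be similarly affected.

1. Clone each allele through its native stop, with an N-terminal activation domain. If the tail helps form the binding surface, this preserves it.
2. Pair each with a deletion ending just before the helix, to reveal any loss caused by trimming.
3. Use full-length bait with an N-terminal DNA-binding domain, omitting only its signal peptide, so other binding regions remain.
4. Score histidine and adenine selection against empty-vector and unrelated-protein controls to expose background growth.
5. Blot every prey, because an absent protein mimics lost binding.
6. Check differences in leaves by co-localization and reciprocal co-immunoprecipitation, with N-terminal tags and an anchorless control, since yeast results do not always transfer.
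7. Shortlist only alleles whose intact protein is expressed yet fails to bind where the intact reference allele succeeds.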